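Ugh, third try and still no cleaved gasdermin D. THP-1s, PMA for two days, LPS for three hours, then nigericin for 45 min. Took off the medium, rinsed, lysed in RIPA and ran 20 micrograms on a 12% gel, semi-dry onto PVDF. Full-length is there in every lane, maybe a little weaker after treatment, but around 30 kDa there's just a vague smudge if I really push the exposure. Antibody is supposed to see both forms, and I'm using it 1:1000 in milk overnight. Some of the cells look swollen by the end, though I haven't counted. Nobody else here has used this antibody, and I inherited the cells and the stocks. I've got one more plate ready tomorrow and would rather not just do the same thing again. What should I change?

Keep the medium and skip the rinse. My best bet is that you're discarding the cells that cleaved their gasdermin D, because pyroptotic cells swell, detach and burst, leaving mostly nonresponders on the plate.

Tomorrow, prime as usual, then give 10 to 20 µM nigericin in a small volume of serum-free medium, about 1 ml per well of a six-well plate. Harvest at 45 and 90 minutes. Collect the medium, floating cells included, and lyse the attached cells directly in 100 µl of hot SDS sample buffer. Precipitate the medium with 10% TCA on ice for 30 minutes, spin hard, wash with cold acetone and dissolve in sample buffer, adding a little Tris base if it turns yellow. Run both fractions, loading equal proportions of each well, since dying cells lose protein.

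The next possibility is weak activation, especially with inherited stocks. Use fresh or borrowed, proven nigericin if possible, and include an LPS-only well. If you have MCC950, add it to another well at 10 µM, 30 minutes before nigericin, as the real band should disappear with it. Before precipitating, save 50 µl of medium for an LDH assay against a detergent-lysed well, or count propidium iodide uptake in a spare well. That tells you the same day which problem you have. If few cells die, replace the nigericin and LPS, rest the next batch for a day after PMA, and then try an earlier-passage, mycoplasma-free vial.

If plenty die but neither fraction has a band near 31 kDa, suspect the antibody. One against the C terminus would give a band near 22 kDa instead, so check the epitope tonight, and keep the dye front on the gel tomorrow. An antibody can also see a fragment poorly even when it contains the whole epitope, so your full-length band doesn't prove you could detect it. To check yours, run a sample known to contain cleaved gasdermin D if you can get one. The fallback is an antibody specific for the cleaved human N-terminal fragment (Asp275), which you can also try on your old membranes without spending another plate.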